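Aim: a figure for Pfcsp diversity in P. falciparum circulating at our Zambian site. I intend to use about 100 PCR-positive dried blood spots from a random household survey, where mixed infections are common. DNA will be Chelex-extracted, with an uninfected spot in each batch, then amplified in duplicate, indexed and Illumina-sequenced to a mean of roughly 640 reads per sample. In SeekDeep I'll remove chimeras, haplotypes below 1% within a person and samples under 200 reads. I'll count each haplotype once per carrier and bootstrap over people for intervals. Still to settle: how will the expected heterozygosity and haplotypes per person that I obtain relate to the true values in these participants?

Your read depth could lose minority haplotypes, so it is worth putting numbers on that. A clone making up 5% of an infection should give about 32 reads at your mean depth and 10 at your minimum, so it will rarely be missed through sequencing alone. Losses concentrate around 1–2%, and anything below 1% is excluded by design. Depth would only matter greatly if much of the diversity sat in that narrow range.

Template is probably the tighter limit. Survey infections are often low density, and a Chelex aliquot may hold only a few parasite genomes, so minor clones can miss one or both PCRs. That lowers the count per person. To shift heterozygosity appreciably, however, the losses would have to favour particular sequences, whereas being a minor clone should be largely unrelated to Pfcsp type. With so many haplotypes at modest frequencies, the sum of squared frequencies changes little when some carriages are lost. False haplotypes push the other way, but requiring agreement between duplicates and removing chimeras should keep them scarce.

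You should obtain an expected heterozygosity close to the true value, probably within roughly 0.01–0.02, using the usual small-sample correction. Haplotypes per person will be somewhat low, especially in low-density infections, and will be a lower bound on clone number because different clones can share a haplotype. Your bootstrap won't include that shortfall. Go ahead as planned, and report the count as haplotypes detected at 1% or above.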